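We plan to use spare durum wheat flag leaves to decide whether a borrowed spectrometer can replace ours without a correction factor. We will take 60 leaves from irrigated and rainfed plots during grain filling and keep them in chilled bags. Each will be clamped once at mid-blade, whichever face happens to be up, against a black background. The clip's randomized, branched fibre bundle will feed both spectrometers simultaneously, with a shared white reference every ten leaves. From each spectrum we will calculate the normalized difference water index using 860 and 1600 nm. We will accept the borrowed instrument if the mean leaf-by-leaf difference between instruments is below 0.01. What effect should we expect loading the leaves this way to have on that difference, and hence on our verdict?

The face that happens to be up can change a leaf's reading, because the two surfaces of a durum flag leaf differ in wax, ridging and underlying tissue. That would matter if you were comparing plots or measuring each leaf twice. Your verdict, however, rests on two instruments reading the same patch at the same moment, so the question is whether loading can affect them unequally.

It could if each branch viewed a different part of the leaf, since one might catch more midrib or wax glare. The randomized bundle gives both essentially the same view. The same reasoning covers a narrow blade that leaves some black background exposed. Water lost in the bag or clip is also common to both readings, as is lamp drift between your shared white references.

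A subtler possibility is that the instruments disagree by an amount that depends on the index, so that changing face changes the disagreement. Suppose the borrowed one reads the ratio of 860 to 1600 nm reflectance 1% high. The index error is then about 0.01 × (1 − index²)/2. At an illustrative index of 0.20, that is 0.01 × 0.96/2 = 0.0048. If turning the leaf over moved the index as far as 0.25, it would be 0.01 × 0.9375/2 = 0.0047. That change is negligible against your limit of 0.01.

Could one face be dark enough to expose detector noise or a stray-light offset? That is a greater concern in the deep water absorption bands. Both faces reflect substantially at 860 and 1600 nm, so each instrument should have a similar, adequate signal either way.

You should therefore expect essentially no effect on the mean difference, and none on the verdict unless the instruments already sit almost exactly at your limit. Mixed faces may slightly widen the spread of index values among leaves, but that variation is shared and cancels within each pair. I am very confident of this, so load the leaves as you planned.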